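Chimera counts can hide triggers of miRNA degradation

In AGO-CLASH of embryonic mouse brain and lung, chimera counts poorly predict which conserved, well-paired sites trigger miRNA degradation in contact-inhibited fibroblasts. Real triggers range widely in abundance, so pursuing only abundant chimeras risks missing them and wasting experiments.

One possible explanation is that counts mostly reflect ordinary binding, whereas degradation usually needs extensive 3′ pairing. That cause isn't established: counts might be informative, with tissue differences, incomplete knockdown or redundancy making real triggers fail validation.

Enrich libraries with biotinylated probes for your miRNAs, which substantially increases their chimeric reads.

To build a shortlist, keep sites in UTRs or noncoding RNAs with a perfect seed match. Allow at most seven consecutive mismatches after the seed, and require at least six consecutive base pairs within the miRNA's last 13 nucleotides. Require positive vertebrate phyloP conservation scores for both paired segments. Calculate the minimum free energy between each site and the miRNA's 3′ region alone, and take the three most negative candidates per miRNA, skipping any your cells don't express. This is workable, but not shown to beat other rankings. Expect most candidates to fail, and many miRNAs to yield no trigger. The filters also exclude triggers with little 3′ pairing, a type known in flies.

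Screen by CRISPR interference, requiring two guides each to raise the miRNA without raising its passenger strand. Confirm hits by deleting about 100–300 base pairs around the site and measuring the miRNA with and without ZSWIM8, which this degradation requires. Deleting the main trigger should raise the miRNA and shrink the effect of losing ZSWIM8. If degradation persists, combine deletions, because a dominant trigger can completely mask a minor one.

Whether counts mislead in human cells, in matched cells or among sites that fail these filters isn't established. In Drosophila S2 cells, triggers often are the most abundant chimeras, so testing those first is sensible. Reproducible counts also remain useful for mapping ordinary binding sites, where strict 3′ filters would discard real targets.

Results differ between labs, so check your own data, ideally from your validation cells. See where several known triggers active there, such as Cyrano for miR-7, rank by count and energy, before and after filtering. This shows which ranking recovers them, not why, and flatters filters modeled on known triggers. If neither ranking works, review sequencing depth, cell type and filters. If only energy works, rank by energy. If counts work, use them alongside pairing, but keep well-paired, low-count candidates.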